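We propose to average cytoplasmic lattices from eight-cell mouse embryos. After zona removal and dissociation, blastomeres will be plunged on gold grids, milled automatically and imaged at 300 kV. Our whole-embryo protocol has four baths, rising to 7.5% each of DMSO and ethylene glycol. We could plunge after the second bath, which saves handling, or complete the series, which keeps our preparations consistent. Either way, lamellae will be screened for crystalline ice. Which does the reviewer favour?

The full series was designed for a much bigger object than you will freeze, and your screen can object to it in only one direction. When a protective treatment is judged solely by whether it protects, enough and far too much earn the same pass, so any cost of the surplus goes unrecorded.

Here an 80 µm embryo becomes 35 µm cells, which probably cool faster. Both options should give clean ice, but extra cryoprotectant makes protein stand out less from solvent and impairs alignment. With four baths you would probably need more particles, and might blame the lattices for being flexible.

I favour the first option. These blastomeres vitrify reliably in 2.33% of each agent, about a third of the whole-embryo dose. Specify 3 minutes in KSOM with 1.75% of each, then 3 minutes with 2.33%, and space the cells well on the grid. Do not stop at the first bath, which leaves vitrification incomplete. On your own freezer, try concentrations either side of 2.33% and adopt the lowest that reliably gives vitreous lamellae.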